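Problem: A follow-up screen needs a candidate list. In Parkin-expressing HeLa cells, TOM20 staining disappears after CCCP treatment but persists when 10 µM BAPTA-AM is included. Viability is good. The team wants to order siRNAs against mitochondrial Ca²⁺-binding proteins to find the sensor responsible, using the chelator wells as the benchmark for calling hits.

Possible cause: At this concentration, BAPTA-AM can halt autophagy generally. The proposed mitochondrial sensor may not exist, and matching this benchmark could favor knockdowns that disable all autophagic degradation.

Action: Validate the benchmark before ordering. Test 0, 2.5, 5 and 10 µM under the screen's loading conditions, both with and without CCCP. Give one of each pair of wells 200 nM bafilomycin A1 for about 2 h, then blot for LC3. Subtract loading-normalized LC3-II in the untreated partner from that in the bafilomycin well to obtain flux. Repeat the TOM20 assay at a concentration whose flux stays near vehicle. Although 5 µM is a reasonable candidate, it rests on limited RPE1 evidence and needs checking in HeLa.

Decision: If mitochondria still persist, adopt that condition as the benchmark, even if its effect is smaller, and check eventual hits for flux too. If persistence always comes with reduced flux, seek independent support, such as silencing the mitochondrial Ca²⁺ uniporter, before committing to the screen.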